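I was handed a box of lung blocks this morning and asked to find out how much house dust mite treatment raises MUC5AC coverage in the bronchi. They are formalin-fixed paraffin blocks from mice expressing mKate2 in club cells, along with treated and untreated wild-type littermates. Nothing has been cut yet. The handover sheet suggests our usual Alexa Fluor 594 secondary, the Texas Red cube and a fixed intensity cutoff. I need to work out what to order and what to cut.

My first instinct is that processing will have killed the reporter, but I cannot rely on that. In mouse airway, mKate2 can still glow after formalin, wax and dewaxing, without retrieval or antibodies. That cube would collect it along with my secondary, so club cells containing no MUC5AC could be scored as mucin. They are plentiful enough to inflate coverage severalfold.

I have no figure for how much brightness survives, so I will look first. I will dewax and rehydrate reporter and wild-type sections from matching treatments, mount them with only DAPI, and view all my channels at identical exposure and display settings. Filled epithelial cells seen only in the reporter lung would mean the channel is taken.

I will plan on Alexa Fluor 647, excited near 640 nm. My cutoff must leave the reporter-only slide essentially blank in that channel, and I will check antibody specificity on the wild types.

There may be a bonus, too. Periodic acid-Schiff on the section next to a DAPI-only one would let me compare mucus with reporter location.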